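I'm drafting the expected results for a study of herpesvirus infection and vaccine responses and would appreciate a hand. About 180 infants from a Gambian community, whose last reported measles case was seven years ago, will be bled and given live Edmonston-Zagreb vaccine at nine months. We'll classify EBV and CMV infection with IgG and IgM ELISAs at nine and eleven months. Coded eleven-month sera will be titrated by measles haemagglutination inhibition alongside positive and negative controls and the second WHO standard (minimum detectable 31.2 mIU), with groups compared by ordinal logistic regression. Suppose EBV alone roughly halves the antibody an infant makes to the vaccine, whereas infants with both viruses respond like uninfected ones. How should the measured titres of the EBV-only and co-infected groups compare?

Let's follow the vaccine virus into a nine-month-old. It must infect cells and replicate, and its first hazard is leftover maternal antibody. After roughly six or more half-lives, little remains in most infants, and still less survives to register at eleven months. A few responses may be blunted, but to create or erase a twofold gap, interference would have to be common and concentrated in one group. We have little reason to expect that. Immunity from wild measles is less likely still after seven years without a reported case, and the nine-month sera let us check both.

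Now we follow the responding B cells. By two months their antibody is well established and should generally sit comfortably above 31.2 mIU, so a halving remains visible. Doubling dilutions are coarse for one infant, but half the antibody still shifts a group's distribution by about one well.

We should therefore expect EBV-only titres to be about half those of co-infected infants, or one log2 step lower, with the co-infected group resembling the uninfected. Individual titres will overlap, and the ordinal model should show lower odds of a high titre with EBV alone, with precision limited by that probably small group.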